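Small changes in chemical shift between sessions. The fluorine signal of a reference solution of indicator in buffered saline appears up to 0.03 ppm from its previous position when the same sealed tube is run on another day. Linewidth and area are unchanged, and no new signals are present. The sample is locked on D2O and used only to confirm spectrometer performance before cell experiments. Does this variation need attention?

No, a shift of 0.03 ppm between days is normal for fluorine, and the unchanged linewidth and area, with no new signals, indicate that both sample and spectrometer are fine. The likeliest cause is a small temperature difference, which moves both the fluorine resonance and the D2O lock signal. The lock alone shifts by about 0.01 ppm per degree.

For closer agreement:

- Use the same temperature and gas flow, and let the tube equilibrate for ten minutes.
- Keep the lock settings and referencing method the same.

Carry on with the cell experiments, since calcium estimates based on peak areas are unaffected by this offset. Investigate only if the shift moves steadily beyond its usual range, the line broadens, the area falls or new peaks appear.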